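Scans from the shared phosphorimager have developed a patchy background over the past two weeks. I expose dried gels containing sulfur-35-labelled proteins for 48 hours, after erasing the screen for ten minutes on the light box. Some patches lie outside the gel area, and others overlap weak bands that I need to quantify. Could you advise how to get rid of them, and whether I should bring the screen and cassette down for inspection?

The likeliest cause is radioactive contamination of the screen or cassette, since the patches extend beyond your gel. Next come ghost images from incomplete erasure, then moisture damage or dirty scanner glass. Inspection is worthwhile, but survey and wipe-test the cassette first, tell the facility, and bring both items bagged. Use scintillation counting, since Geiger counters can miss sulfur-35, and report any contamination to radiation safety.

To separate the causes, erase for 30 minutes and scan immediately, then erase again and rescan after 48 hours in the empty cassette. Patches that grow back indicate contamination, so clean the screen with the manufacturer's recommended cleaner and lint-free wipes, decontaminate the cassette, and treat the wipes as radioactive waste. Patches that fade with each erasure are ghosts, so erase longer and check the light box bulbs. Unchanging patches suggest a damaged screen that needs replacing, unless they also appear with another screen, which implicates the scanner.

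Meanwhile, re-expose your existing gels on a screen and cassette that give a clean blank, since patchy background can't be reliably subtracted from weak bands. With an 87-day half-life, you've lost only about 10% in two weeks. Make sure the gels are completely dry, and avoid ordinary cling film, which absorbs much of the signal.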